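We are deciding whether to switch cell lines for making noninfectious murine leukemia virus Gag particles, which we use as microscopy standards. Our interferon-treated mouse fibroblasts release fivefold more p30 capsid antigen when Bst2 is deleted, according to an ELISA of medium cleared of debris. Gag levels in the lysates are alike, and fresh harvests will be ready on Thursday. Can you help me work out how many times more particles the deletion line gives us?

For now, record a fivefold gain in supernatant p30, and regard it as the probable minimum gain in particles. Tetherin holds particles on the cell, but capsid protein outside particles may reach the medium regardless. That protein can supply most of the signal from your original line and make its yield look better than it is.

With HIV-1 p24, a five- to eightfold gap in medium can mean roughly twenty- to fortyfold in pellets. The evidence is inconsistent between labs and gives you no conversion factor for p30, so measure it on Thursday.

First, set aside a sample of each cleared harvest. Ultracentrifuge equal volumes of the remainder through 20% sucrose, which leaves most soluble protein behind. Keep everything above the pellet, including the cushion.

Second, measure p30 in the starting sample, the pellet and the retained liquid, and convert each reading to a total amount for the volume processed. Make sure that pellet plus liquid accounts for what you loaded. A lost pellet from the original line would flatter the deletion.

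Third, divide pellet p30 by loaded p30 to obtain the pelletable fraction, f. Do this separately for the two lines, because the whole error comes from the difference between their fractions.

Fourth, base your decision on the ratio of the pellets, allowing for cellular Gag:

pellet ratio = medium ratio × f(deletion) / f(original).

Hypothetical fractions of 0.9 and 0.2 would turn your fivefold into about 22-fold. Nearly equal fractions would mean that your present assay is adequate.

Fifth, verify the ratio on a capsid blot by diluting the deletion pellet stepwise until its band matches that of the original line. Look for differences in Gag cleavage, as your ELISA may underread the precursor.

When you quote the gain as a particle yield, state the assumption that particles from both lines contain comparable amounts of Gag.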